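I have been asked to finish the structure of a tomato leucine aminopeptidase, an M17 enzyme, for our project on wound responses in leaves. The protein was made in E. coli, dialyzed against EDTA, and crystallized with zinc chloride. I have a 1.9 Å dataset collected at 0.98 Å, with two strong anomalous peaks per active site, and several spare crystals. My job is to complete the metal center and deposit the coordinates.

What catches my eye is the expression host. Manganese from E. coli can stay in both sites through EDTA and added zinc, though how often is unknown. It would also give those peaks and refine acceptably as zinc. Before final refinement, I need a fluorescence spectrum from a back-soaked spare, looking for manganese at 5.90 keV and zinc at 8.64 keV. Then I will measure that crystal at 0.98 and 1.305 Å, across zinc's edge. At the longer wavelength, zinc's anomalous peaks should shrink to a fifth, whereas manganese's should grow about 1.6-fold.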